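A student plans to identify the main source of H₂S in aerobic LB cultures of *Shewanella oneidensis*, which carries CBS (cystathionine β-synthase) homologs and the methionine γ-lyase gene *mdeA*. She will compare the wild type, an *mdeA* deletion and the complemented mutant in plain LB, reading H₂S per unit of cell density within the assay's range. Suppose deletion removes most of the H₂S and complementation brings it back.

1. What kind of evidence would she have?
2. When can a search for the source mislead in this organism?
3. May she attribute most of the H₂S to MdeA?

**Answer 1.** Her cultures differ by one defined gene, removed and then restored, and none contains an inhibitor. The deletion shows that most H₂S release depends on *mdeA*. The recovery on complementation shows that the loss comes from that gene and not from some unintended change in the mutant.

**Answer 2.** Trouble arises when someone infers CBS from homology and relies on its inhibitor aminooxyacetate (AOAA) to identify the source. The homologs in *S. oneidensis* are annotated as cysteine synthases, which normally consume sulfide. In aerobic LB cultures of MR-1, 50 μM AOAA raises H₂S, and so does deleting *cysK*. An investigator in that position should allow for either direction and can follow up a reproducible rise with deletion and complemented strains, starting with *cysK*.

**Answer 3.** Yes. Her argument rests on neither the CBS homologs nor a drug's specificity, and she has already accounted for cell density and assay range. She needs no AOAA experiment or *cysK* mutant. She should report MdeA as the main source of H₂S in these aerobic cultures.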